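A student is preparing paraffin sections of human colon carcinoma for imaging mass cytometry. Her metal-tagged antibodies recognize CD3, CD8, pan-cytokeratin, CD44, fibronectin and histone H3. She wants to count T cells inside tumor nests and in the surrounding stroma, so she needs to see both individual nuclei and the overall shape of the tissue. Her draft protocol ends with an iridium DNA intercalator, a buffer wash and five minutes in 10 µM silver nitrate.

**1. What should she change, and why?**

She should omit the silver nitrate. Applied after the intercalator, it can form flakes containing both metals, even at 10 µM. The instrument separates the two signals easily, but the flakes really are present in both channels. They can pass for nuclei and create a positive silver-iridium correlation across cells. Silver may still outline the tissue convincingly, and deleting its channel leaves the false iridium signal behind.

**2. How should she obtain nuclei and a tissue outline?**

After antibody incubation, she should wash twice in Tris-buffered saline (TBS), apply the intercalator for ten minutes and wash once in TBS for five minutes. She should then dip the slides briefly in doubly distilled water to remove salts and dry them overnight at room temperature.

Pan-cytokeratin, CD44 and fibronectin can supply the outline, provided that together they cover the tissue. She should scale each as (intensity − low)/(high − low), where low and high are that channel's 0.5th and 99.5th percentiles. After clipping to between zero and one, she should average the channels that stain well and pair this composite with iridium for segmentation.

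**3. How can she check the staining, particularly if silver proves essential?**

She should overlay the counterstain channels, look for shared flakes and calculate Pearson correlations between per-cell mean intensities. Iridium should follow histone H3. Any unexpected correlation needs tracing to the images before she interprets it biologically.

The incompatibility is a practical observation, with no established magnitude, concentration dependence or mechanism. Chloride from TBS may contribute, but neither removing it nor diluting the silver is a proven remedy. If she needs silver, she should first compare spare sections given iridium alone, silver alone and both, washing with water before silver and starting near 10 µM. The combination is acceptable only if flakes are absent and the nuclear pattern is preserved.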